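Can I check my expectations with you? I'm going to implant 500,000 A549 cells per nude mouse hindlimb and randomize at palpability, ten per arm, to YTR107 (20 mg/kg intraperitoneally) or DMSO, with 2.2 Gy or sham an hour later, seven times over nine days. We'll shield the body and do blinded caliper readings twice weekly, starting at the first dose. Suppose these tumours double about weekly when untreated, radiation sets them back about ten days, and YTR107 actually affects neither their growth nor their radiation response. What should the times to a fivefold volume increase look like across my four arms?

I'll picture what a cell in one of these tumours goes through. It settles into the hindlimb, recruits a blood supply and is growing when treatment starts. On seven occasions it meets drug or vehicle, waits an hour, and receives radiation or sham handling. The irradiated cells accumulate 15.4 Gy, repair some damage between fractions, and either die or eventually repopulate. If YTR107 changes neither growth nor radiation response, the cell's history is effectively the same with or without it.

My first worry is that "palpable" covers a range of sizes. However, randomization spreads those sizes across the arms, and measuring from the first dose lets each tumour serve as its own baseline. During roughly exponential growth, small and large tumours take the same time to increase fivefold. Calipers are imprecise on small nodules, but even a 30% baseline error shifts one tumour's time by only about three days, and averaging ten mice brings that down to roughly a day. That adds scatter without favouring an arm or rivalling a ten-day delay.

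I also wonder whether DMSO or restraint could alter perfusion and oxygenation at the moment of irradiation. With the same vehicle and handling in each arm, any such effect is shared, and it is already part of the ten-day delay being assumed.

A fivefold increase takes about 2.3 doublings, so I expect about 16 days from the first dose for both DMSO plus sham and YTR107 plus sham, and about 26 days for both DMSO plus radiation and YTR107 plus radiation. Twice-weekly readings will record the crossing up to three or four days late unless you interpolate, but equally so in all arms. You should see two overlapping pairs of curves about ten days apart, with chance differences of roughly a few days within each pair and an enhancement ratio near one.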